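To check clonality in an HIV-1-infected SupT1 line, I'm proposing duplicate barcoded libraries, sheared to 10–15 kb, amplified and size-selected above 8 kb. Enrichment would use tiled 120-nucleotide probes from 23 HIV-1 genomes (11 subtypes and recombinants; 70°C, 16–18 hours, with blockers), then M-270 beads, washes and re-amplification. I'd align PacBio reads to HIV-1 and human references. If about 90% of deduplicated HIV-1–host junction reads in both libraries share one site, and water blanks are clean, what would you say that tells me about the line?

I'd say the line is dominated by one infected clone carrying a provirus at that site. HIV-1 can integrate at an enormous number of positions, so independent infections would almost never pile up at the same nucleotide. A shared junction means descent from one cell.

Could two rounds of amplification have manufactured that dominance? A PCR jackpot would give many reads with identical shear ends, which deduplication collapses, and it wouldn't favour the same site in two separate libraries. Capture is also unlikely to favour one site that strongly, since the probes recognise viral sequence, whatever the flank. The clean blanks argue against reagent contamination.

The remaining 10% could be minor clones, additional integrations in some cells, or library chimeras. Sites with several shear positions in both libraries are credible, whereas scattered singletons carry little weight. The 90% is a share of proviral junctions, so it isn't an exact cell count and doesn't include any uninfected cells. I'd describe the infected population as predominantly clonal, with one major integration site.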